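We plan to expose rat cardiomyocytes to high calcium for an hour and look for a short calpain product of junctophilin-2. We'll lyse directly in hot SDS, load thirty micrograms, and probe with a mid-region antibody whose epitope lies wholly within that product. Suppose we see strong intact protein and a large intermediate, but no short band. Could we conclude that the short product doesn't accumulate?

Most people would ask whether cleavage removes the epitope, but your product keeps all of it.

My concern is that you'd be using the visibility of one species to vouch for another. An absence means little when sensitivity has been shown only for something else. Your two strong bands would both be large forms, and mid-region antibodies can detect short junctophilin-2 fragments far less well, for reasons still unexplained. You could dismiss a product that is really there.

Since keeping the epitope doesn't guarantee a comparable signal, treat the blank as inconclusive until you've tested that particular fragment. Make it by digesting purified protein, identify it by mass spectrometry, and estimate its amount by Coomassie staining. Spike dilutions into already denatured lysate and blot exactly as planned. If a biologically meaningful amount shows up, you can report that your cells contain less than that. If it doesn't, change antibody or use targeted mass spectrometry on gel slices.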